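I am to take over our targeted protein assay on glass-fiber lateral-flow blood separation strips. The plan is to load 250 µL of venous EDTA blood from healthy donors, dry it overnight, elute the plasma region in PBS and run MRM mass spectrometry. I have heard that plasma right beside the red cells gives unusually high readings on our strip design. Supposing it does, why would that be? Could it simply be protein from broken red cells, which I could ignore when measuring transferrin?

The effect is real. Per unit area, the first 5 mm past the red cells gives up almost double the protein of the following 15 mm, and recovery slips by roughly another quarter along that stretch. Why it happens is unsettled. Red-cell protein cannot be the whole answer, because ordinary plasma proteins show the same pattern over four orders of magnitude in abundance. So I cannot assume that transferrin escapes it.

I don't need the mechanism to choose a cut. Equal areas from different positions are different samples, so I will skip the first band and take a single 1.5 × 1.7 cm piece, from about 5 to 20 mm past the red edge.

Replicates will still run high or low across all proteins together, though blaming that on the gradient would be a guess. Correcting for total protein removes over half of the coefficient of variation for well-measured proteins, leaving about the scatter of liquid plasma. I will save the raw responses, then multiply each by the mean total protein across strips and divide by its own strip's total.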